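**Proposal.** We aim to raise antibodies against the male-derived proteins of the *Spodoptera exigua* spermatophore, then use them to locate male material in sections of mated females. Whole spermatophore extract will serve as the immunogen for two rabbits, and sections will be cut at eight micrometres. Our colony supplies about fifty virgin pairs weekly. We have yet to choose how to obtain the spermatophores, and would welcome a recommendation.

**Review.** A reagent meant to distinguish two sources will be made from a material that normally forms where they meet. Any mixing at that stage can be built into the reagent and reappear in every later experiment. If you take the obvious route and dissect mated females, the rabbits may also respond to adhering female proteins. Her own tissues could then stain, and you would report male material in places it never reached. How much carry-over survives rinsing is unknown.

I recommend collecting from the male. Although one would expect an interrupted mating to leave a fragment, a male of this species completes his spermatophore after his partner is removed at five minutes. Pair virgins in the dark period, time the coupling and separate them gently. Leave him in a clean container until growth stops, then take the spermatophore with clean forceps. Check the first few against natural ones for bulb, neck and filling, and retain virgin female sections as a staining control, since purity is only inferred.

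Snap-freeze promptly and extract with protease inhibitors. Even so, expect that the immunogen may include fragments. At least one accessory gland protein is cut in externally formed spermatophores, which implicates male proteases, so smaller bands on your validation blots need not mean female processing.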